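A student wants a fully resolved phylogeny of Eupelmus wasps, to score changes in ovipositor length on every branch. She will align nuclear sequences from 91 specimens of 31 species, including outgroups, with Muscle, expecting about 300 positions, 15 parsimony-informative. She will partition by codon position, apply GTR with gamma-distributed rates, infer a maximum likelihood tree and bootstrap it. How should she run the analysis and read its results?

I'll start with what the alignment can support. A fully resolved unrooted tree of 31 species has 28 internal branches, and one of 91 specimens has 88. She expects 15 informative positions, and a typical two-state position cleanly supports one split. Even with no conflict, that covers only about half the species-level branches, and several positions will probably just separate the outgroups. Likelihood extracts a little from the remaining sites, but nowhere near enough to fill that gap.

Next I ask what each routine step does to such sparse data. Muscle should align a conserved coding fragment easily. Partitioning by codon position, however, leaves about 100 sites per partition, some nearly invariant, from which to estimate GTR and gamma parameters. Those estimates will be unstable. The tree search then does something more misleading: it usually prints a bifurcating tree regardless, resolving ties arbitrarily with branches of almost zero length. Bootstrapping will show weak support, but cannot add information. Scoring ovipositor length on those arbitrary branches could create apparent repeated gains and reversals.

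Would Bayesian inference give different groupings? It might, among the unsupported nodes, but both methods use the same likelihood and should largely agree wherever there is real signal. Switching methods would not solve the shortage of characters.

I expect a mostly unresolved tree with a few supported clades, so this alignment cannot deliver changes on every branch. She can run it as a preliminary analysis, using a simpler, probably unpartitioned model chosen by BIC, and collapsing near-zero branches and those below about 70% bootstrap support. She should read the resulting polytomies as uncertainty, and report only ovipositor changes that persist across bootstrap trees. For her actual goal she needs much more variable sequence, such as several additional nuclear loci plus mitochondrial genes, or ideally hundreds of ultraconserved element loci.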